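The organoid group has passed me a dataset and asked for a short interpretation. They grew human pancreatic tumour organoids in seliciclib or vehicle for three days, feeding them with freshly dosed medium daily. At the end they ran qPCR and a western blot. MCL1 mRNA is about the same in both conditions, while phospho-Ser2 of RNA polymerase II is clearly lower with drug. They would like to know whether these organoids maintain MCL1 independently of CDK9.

The blot tempts me to say yes. It does make escape from inhibition unlikely, which was worth checking. Zebrafish larvae given fresh flavopiridol daily can recover phospho-Ser2 by four days of age, with Cdk9 elevated and gata4 moving from below control to above it.

But a transcript can recover by itself. In colon cancer cells, seliciclib can lower MCL1 mRNA within hours, only for it to return by the next day while phosphorylation is still suppressed. On day three, a gene that never responded and one that fell and came back look identical. I do not know whether pancreatic organoids do this, so I have to look early.

I will request matched drug and vehicle wells at 2, 4, 8, 24 and 72 hours, each yielding RNA and lysate. If material is scarce, I will protect the four-hour pair and the endpoint.

Alongside MCL1 qPCR, I will blot each pair for phospho-Ser2, total polymerase II, CDK9 and a loading control. My activity measure will be phospho-Ser2 per total polymerase in treated wells, divided by the same quantity in time-matched vehicle wells. Any creep towards one would suggest adaptation. I will follow CDK9 beside it without expecting a rise, because in treated mammalian samples it can stay flat or decline.

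The deciding RNA comes from the earliest times when activity is plainly reduced. A drop there would argue against independence and make day three a likely rebound. Steady MCL1 throughout verified early inhibition would make their idea more credible.

Seliciclib also inhibits CDK2, so either outcome needs a genetic CDK9 depletion, with the loss measured at the protein level.

For today, my reply will say that MCL1 is near control after prolonged exposure, that this may reflect compensation, and that the existing samples cannot show whether its expression depends on CDK9.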